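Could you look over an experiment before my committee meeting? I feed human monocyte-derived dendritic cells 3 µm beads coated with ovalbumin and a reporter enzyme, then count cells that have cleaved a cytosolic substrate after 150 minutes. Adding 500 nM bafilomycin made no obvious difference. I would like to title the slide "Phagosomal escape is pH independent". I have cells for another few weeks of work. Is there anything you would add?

For now, I would title it "Strong acidification appears unnecessary for escape" and say that a need for mild acidity remains possible. Your dose is high, but phagosomes can still acidify slightly under it, and that may be sufficient. This rests on little evidence and other groups' findings vary, so use those weeks to see what your cells do.

Start by measuring acidity, which is the largest gap. Couple pHrodo to the same 3 µm beads, coat them with ovalbumin, and sample untreated, vehicle and bafilomycin cultures from uptake to 150 minutes. The untreated culture matters because dendritic cell types differ widely, and some stay near neutral anyway. Stain on ice with an antibody to exclude outside beads, then run the cells straight away, cold and unfixed.

Next, work out (drug − start)/(vehicle − start) from the fluorescence at each time. This exposes a remaining rise that looks negligible beside vehicle. Do not read it as a pH, for which you would need ionophores and calibration buffers.

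Then add the other essential control, ammonium chloride, which neutralises as a weak base without relying on pump inhibition. Find the lowest concentration that holds pHrodo flat, keep it in every wash and incubation, and check that substrate loading and cleavage still work. Run all three escape conditions together.

Also make beads with progressively less enzyme but equal total protein, and compare cells holding one bead. A twofold cargo difference may barely move your percentage.

Finally, let the pattern choose your title. If both treatments spare escape and neutralisation is confirmed, call acidification dispensable within your detection limit. If both stop it, you have support for a requirement. If bafilomycin leaves some acidity and only the base stops escape, keep the cautious title. A mild drop may matter, but ammonium chloride also swells compartments and changes trafficking, so you would not have proved it.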